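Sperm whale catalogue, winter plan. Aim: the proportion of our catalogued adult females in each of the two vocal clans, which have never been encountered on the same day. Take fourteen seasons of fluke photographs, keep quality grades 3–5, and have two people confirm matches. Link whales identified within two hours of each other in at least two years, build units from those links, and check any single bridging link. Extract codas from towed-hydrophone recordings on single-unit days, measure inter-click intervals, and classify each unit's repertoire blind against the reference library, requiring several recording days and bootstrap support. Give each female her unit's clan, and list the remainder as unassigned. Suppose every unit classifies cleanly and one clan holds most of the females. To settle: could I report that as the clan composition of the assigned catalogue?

We are passing a label from recordings to units and then from units to individuals, so let's see what each step needs from the animals. The approach depends on females living in stable groups that share a lasting dialect. Adult female sperm whales fit that description well. Roaming mature males would not, but they are outside the count.

The first worry is that a two-hour window could join whales that merely happened to be nearby. Requiring the association in at least two years removes most chance meetings, and checking single bridging links guards against fusing separate units. Even if we merged two habitual companion units, the clan total would suffer only if they belonged to different clans. Since the clans have never been encountered on the same day, that is very unlikely.

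Next, a towed hydrophone can hear whales we never photograph, so a single-unit day might include other voices. Those voices would most likely belong to the same clan, however, and several recording days with bootstrap support protect against one misleading encounter. Clean classification also argues against mixed repertoires or a dialect missing from the library. Could a female have changed clan over fourteen seasons? Occasional moves between units occur, but movement between clans appears rare, and it would be unlikely to shift the proportion much. Quality filtering and two-person matching likewise keep identity errors small.

Finally, one clan may visit more often or be easier to record, making its females more likely to qualify for assignment. That would matter if we claimed to describe the regional population, or even the whole catalogue. Your claim covers only the assigned females, with the remainder listed openly, so the denominator already matches the evidence.

None of these risks seems large enough to alter the plan, and I am confident in the reading. Go ahead as planned and report the result as the clan composition of the assigned adult females in your catalogue.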